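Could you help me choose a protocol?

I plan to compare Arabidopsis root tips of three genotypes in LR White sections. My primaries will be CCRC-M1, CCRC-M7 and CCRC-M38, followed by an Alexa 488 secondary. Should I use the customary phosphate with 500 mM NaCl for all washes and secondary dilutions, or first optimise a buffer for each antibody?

A concentrated ingredient applied across a whole panel does make me pause, since it can hamper the reaction it is supposed to support. Ammonium acetate, for example, gives clean mass spectra while slowing the enzymatic assembly of iron-sulfur clusters.

For that trouble to arise here, you would need a susceptible antibody. The ones of concern are the rat LM and JIM series, which can label erratically at 500 mM, probably through weakened binding, and are better washed at 100 mM. Your list contains neither series.

All three primaries are CCRC antibodies, for which this buffer is standard. Use 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl throughout, and treat the genotypes identically.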